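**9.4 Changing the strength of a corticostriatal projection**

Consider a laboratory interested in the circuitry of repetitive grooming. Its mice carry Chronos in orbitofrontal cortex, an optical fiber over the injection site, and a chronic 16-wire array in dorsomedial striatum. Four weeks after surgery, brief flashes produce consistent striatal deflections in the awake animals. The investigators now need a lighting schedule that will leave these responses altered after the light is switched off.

Choose the schedule by testing it in the preparation itself. Slice conventions suggest theta-burst for potentiation and slow trains for depression, and some awake circuits oblige. In this projection, however, expect theta-burst and 5 Hz to be nearly inert. The best starting candidate is five minutes at 60 Hz, which produces deep depression for at least tens of minutes.

This guidance has a small evidence base, and laboratories obtain differing results for unknown reasons. Verify it as follows.

1. Find a power, usually 8–30 mW, at which 15 ms flashes evoke dependable responses. Deliver them at 0.2 Hz for half an hour before induction and half an hour after.
2. Assign animals to several candidate schedules within the opsin's frequency limit, including sustained 60 Hz. Reserve a group for test flashes alone over the same period. Without it, drift can pass for plasticity.
3. Take the peak-to-peak voltage in the 100 ms windows before and after each flash. Retain wires whose post-flash values are significantly larger during baseline.
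4. Compute 100 × amplitude / mean baseline amplitude in one-minute bins.
5. Average the wires from each animal, since they are not independent. Report the stimulated animals' change minus the reserved group's change, with its confidence interval.

A flat result is informative only if the response is capable of changing. Sustained 60 Hz provides the positive control for a decrease, and cocaine at 20 mg/kg intraperitoneally provides one for an acute increase. Confirm that flashes drive spikes, and monitor locomotion, which tends to rise during 60 Hz delivery and fall afterward.

Even a well-controlled null leaves room for small or delayed effects, and a reduced field potential may reflect either weaker synapses or less excitable cortex. Repeat the screen when moving to terminal or electrical stimulation, multiple sessions, dopamine pairing, or another pathway.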